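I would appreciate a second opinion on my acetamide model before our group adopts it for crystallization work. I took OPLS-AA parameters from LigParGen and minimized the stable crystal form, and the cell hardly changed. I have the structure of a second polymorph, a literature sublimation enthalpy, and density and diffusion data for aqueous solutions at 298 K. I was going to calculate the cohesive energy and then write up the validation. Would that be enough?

What catches my eye is that a small, strongly hydrogen-bonded molecule got its charges from LigParGen. These are calculated for the individual molecule, so you effectively have a different force field from tabulated OPLS-AA. In urea, the much stronger charges appear to turn the room-temperature crystal into a dense amorphous solid, while the minimized cell and cohesive energy still look acceptable. Your two checks would miss that.

Acetamide may be fine. The warning rests on brief, fixed-angle simulations of urea alone, its cause is not settled, and LigParGen works for other molecules. Here is how to find out.

1. List your amide charges beside the tabulated ones. Much larger differences between hydrogen-bonding atoms are a warning. Put both models through everything below.
2. Give priority to a run of 10 ns or longer at 298 K and 1 bar. Use roughly 5 × 5 × 5 periodic cells and let the axes scale independently.
3. Inspect the motion. You want the experimental packing, with equivalent axes wandering about one average. An ordered lattice whose equivalent axes stay apart is distorted. Disorder without translation or rotation means an amorphous solid, and disorder with mobility means a melt. Modestly high density alone is tolerable.
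4. Once order is confirmed, subtract an isolated molecule's mean potential energy from the crystal's mean potential energy per molecule. Compare the magnitude with your sublimation enthalpy.
5. Restart from your second polymorph, and also run hotter, to see whether the first state was merely trapped. Do not infer a melting point, because a crystal without surfaces superheats.
6. With a single water model, cover dilute through supersaturated solutions. Examine density, radial distribution functions and diffusion, taken as the mean-square displacement slope divided by six. Suspect overbinding if density is too high and diffusion too slow.

Adopt whichever model holds the observed packing and also behaves properly in water.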